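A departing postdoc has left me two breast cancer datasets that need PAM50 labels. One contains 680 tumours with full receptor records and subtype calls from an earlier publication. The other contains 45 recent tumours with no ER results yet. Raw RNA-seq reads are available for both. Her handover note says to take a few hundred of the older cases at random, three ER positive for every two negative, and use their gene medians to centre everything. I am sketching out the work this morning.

Both datasets will inherit whatever reference I make, so that deserves most of my attention. Her recipe gives a slightly different one each time. With so many tumours close to a boundary between centroids, slight differences are enough to alter around five calls in a hundred. Small standard errors on the medians would give me false comfort. I can get to roughly one in a hundred by rebuilding the reference from the subtypes themselves.

I'll begin by putting both sets of reads through the same quantification and normalisation, because a reference does not transfer safely between, say, RSEM and FPKM values. I'll also check that the 680 have a representative range of hormone receptor and HER2 status.

Then I'll follow her recipe once, using 300 cases, to give all 680 a temporary label by highest Spearman correlation.

Now for the part that matters most. I'll make a table with one row per gene and one column per temporary subtype, filled with mean uncentred log2 expression from all 680 tumours. If Normal-like is thinly populated or comes and goes, I'll remove that column. Each row's sum divided by the number of columns becomes the gene's reference. Large subtypes get no extra weight, and little trace of my random selection survives. I'll subtract these values from the original log2 data and classify afresh.

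Ten repeats from different selections, compared two at a time, will tell me how stable the result really is. Any tumour that wavers, or barely prefers its winning centroid, gets annotated.

After that I can freeze the reference and apply it to the 45 recent tumours, which requires no ER information.

I shouldn't be alarmed if about a tenth of the older cases depart from their published labels. Those depended on a reference of their own, and neither matching them nor matching myself proves a call biologically right.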